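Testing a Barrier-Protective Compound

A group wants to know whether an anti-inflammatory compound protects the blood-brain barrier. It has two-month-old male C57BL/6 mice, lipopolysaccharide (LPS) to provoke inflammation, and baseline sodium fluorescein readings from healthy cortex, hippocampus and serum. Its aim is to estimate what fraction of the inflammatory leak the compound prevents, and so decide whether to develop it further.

Protection can be estimated only if unprotected mice both leak and survive, so induce the leak with two modest evening doses. One evening injection of 3 mg/kg may leave almost nothing to prevent. Raising it to 5 mg/kg brings some leak but also deaths, leaving a comparison between selected survivors.

1. House mice on a 12-hour light/dark cycle. Prepare one lot of E. coli O55:B5 LPS at 0.5 mg/mL in PBS, thawing aliquots no more than twice.
2. Assign LPS and PBS groups, each with and without compound.
3. Inject 2 mg/kg LPS intraperitoneally one hour after lights-off (ZT13), under red light. Repeat the next evening, using the first day's weights. Monitor weight and humane endpoints throughout, although mortality should be negligible.
4. Twenty-four hours after the second dose, give 100 µL of 100 mg/mL sodium fluorescein subcutaneously. After 45 minutes, anesthetize, collect serum and perfuse with cold heparinized PBS.
5. Dissect, weigh and homogenize each region. Mix tissue supernatant and 1:200 serum separately 1:1 with 2% trichloroacetic acid. Refrigerate overnight, centrifuge, dilute 1:1 in borate buffer and read against standards.
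6. Correct for dilutions, then divide fluorescein per gram of tissue by fluorescein per microliter of serum to obtain uptake in µL/g.
7. Subtract the matching PBS mean from each LPS mean. The fraction prevented is 1 − (excess uptake with compound ÷ excess uptake without it).

The regimen rests on limited evidence in young males, and results elsewhere are mixed. Before committing compound, confirm survival and separation from time-matched controls in a small cohort. If separation is poor, examine lighting, timing and LPS handling before increasing the dose. Evans blue and 3–70 kDa dextrans are unsuitable checks because they are not expected to cross. Any protection you find concerns small molecules and may not extend to bacterial sepsis.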